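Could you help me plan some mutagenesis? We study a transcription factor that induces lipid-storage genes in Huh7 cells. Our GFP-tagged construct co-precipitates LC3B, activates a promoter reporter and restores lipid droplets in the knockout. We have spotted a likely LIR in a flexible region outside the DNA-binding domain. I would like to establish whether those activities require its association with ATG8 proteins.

Your answer depends mainly on checking the entire ATG8 family. Two core alanines can eliminate the LC3B band while leaving most paralogs bound and both activities intact.

First, swap your GFP for FLAG. Make the 0/+3 double-alanine mutant and, simultaneously, a deletion of about −1 through +8 that also takes out the C-terminal flank. Preserve any localization signal.

Next, pair wild type and each mutant with GFP alone and GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Use lysis that releases nuclear proteins. Capture GFP and probe inputs and eluates for FLAG, GFP and p62, which verifies that the baits work.

Calculate recovered FLAG ÷ input FLAG ÷ recovered bait, setting wild type to one. Accept a mutant when all its interactions are consistently much weaker and its abundance, localization and turnover are normal. Favor the substitutions if they qualify, since evidence for deleting is limited to one protein.

Finally, assay reporter activity and droplets with both. Verify DNA binding and knock down paralogs singly. A relevant knockdown should hurt wild type more than the deletion.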